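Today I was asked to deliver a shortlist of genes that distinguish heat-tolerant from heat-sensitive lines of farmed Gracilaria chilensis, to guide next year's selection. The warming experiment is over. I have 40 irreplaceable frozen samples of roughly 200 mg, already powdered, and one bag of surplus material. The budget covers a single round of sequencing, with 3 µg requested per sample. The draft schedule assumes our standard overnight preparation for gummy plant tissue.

My shortlist depends on the extraction, because failed samples remove replicates and uneven degradation can resemble differential expression. That overnight preparation is CTAB with lithium chloride, which could leave me below 3 µg. Gracilaria is an agar-producing red, so a fast guanidine and silica prep should recover at least about fourfold more, generally less degraded. CTAB mainly helps with phenolic-rich browns, and gumminess alone is no argument for it.

I will give each frozen powder a one-minute vortex in 0.5 mL of 8 M guanidine hydrochloride containing 20 mM each of MES and EDTA. After five minutes at 15,000 g at room temperature, I will load the supernatant, mixed 1:1 with absolute ethanol, onto a silica RNA column. One 400 µL wash of 3 M sodium acetate and two 500 µL washes of 70% ethanol follow, with loading and washes spun at 8,000 g for a minute. Then come five minutes of drying at 13,000 g, elution in 20 µL of water, and DNase.

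The evidence covers few species, so my surplus goes first, in triplicate. I want enough RNA and 28S/18S of at least 1.0 before risking the real samples.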